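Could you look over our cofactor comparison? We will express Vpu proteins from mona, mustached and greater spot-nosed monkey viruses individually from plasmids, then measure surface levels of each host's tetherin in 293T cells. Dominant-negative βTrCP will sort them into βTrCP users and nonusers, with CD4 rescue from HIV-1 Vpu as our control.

That sorting could create false differences. The construct sometimes misses βTrCP-dependent tetherin degradation, and if its side effects are to blame, CD4 rescue would not reveal them.

Test MLN4924 (1 μM, 24 hours) and dominant-negative Cullin1 (100 ng per 35 mm dish) separately, with and without each Vpu, keeping CD4, vehicle and vector controls. Wherever either rescues, use a sequenced double βTrCP knockout and restore each paralog alone, since HIV-1 Vpu degrades tetherin chiefly through βTrCP2. Classify a Vpu as a user when knockout largely removes its effect and add-back restores it.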